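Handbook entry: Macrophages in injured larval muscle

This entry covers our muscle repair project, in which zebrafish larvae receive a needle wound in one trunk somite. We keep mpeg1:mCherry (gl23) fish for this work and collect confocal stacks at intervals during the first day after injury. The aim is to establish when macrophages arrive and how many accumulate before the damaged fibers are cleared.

Always include mpx:GFP in these larvae, because gl23 also marks some neutrophils and their arrival could pass for early macrophage recruitment.

1. Inspect both channels in single slices, since projections merge neighboring cells.
2. Assign cells filled uniformly with both colors (D) to the neutrophils, since they behave as neutrophils.
3. Report the remaining red cells (R) as macrophages, even with green inclusions, which suggest engulfed material.
4. Calculate the relative overcount, D/R, at each timepoint. Existing estimates are few and differ between injuries, so none can be assumed for muscle.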